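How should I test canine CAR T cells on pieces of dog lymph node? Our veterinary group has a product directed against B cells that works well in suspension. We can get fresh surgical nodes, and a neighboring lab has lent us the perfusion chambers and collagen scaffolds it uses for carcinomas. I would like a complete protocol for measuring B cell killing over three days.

Borrow the chambers, but embed your tissue in 0.5% agarose and omit the scaffolds. Lymphocytes escape from collagen sponges under flow, probably because they are only loosely attached, and viability declines. You would be losing your targets before treatment began. This advice rests on limited work with human tissue, so try both mounts on one dog's node first.

1. Cut four 3 mm cubes per chamber. Use matched fresh pieces to measure total cells, viability and B cell fraction.
2. Surround each set of four with 300 µL of 0.5% agarose at 40 °C and allow it to solidify.
3. Fit the gel between the two adaptors and fill with 10 mL of medium.
4. Push and pull 3 mL at 1 mL/min, resting five seconds between strokes. Keep the pump running, as embedded tissue tends to do worse in static culture.
5. Calculate the 1:1 dose as total tissue cells × B cell fraction. Ten million cells at 30% would call for three million T cells.
6. After 24 hours, put CFSE-labeled CAR T cells into the medium. Give a matched chamber the same number of untransduced cells.
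7. Collect tissue and medium 48 hours later. Dissociate two cubes for flow cytometry with Annexin V, DAPI and a B cell antibody validated for dogs. Section the other two.
8. Calculate retention as tissue cells ÷ (tissue cells + medium cells). Express viability and subset frequencies relative to that dog's fresh sample, and judge killing against the untransduced chamber.

You may be tempted to remove the gel at step 6 because its pores should exclude T cells. Leave it alone. Human CAR T cells do reach embedded tissue and lower live B cell numbers within two days, although nobody knows whether they cross the gel or use gaps. Expect them to form a percent or two of cells at best. Confirm entry in the sections, because cytometry also picks up cells clinging to the outside.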